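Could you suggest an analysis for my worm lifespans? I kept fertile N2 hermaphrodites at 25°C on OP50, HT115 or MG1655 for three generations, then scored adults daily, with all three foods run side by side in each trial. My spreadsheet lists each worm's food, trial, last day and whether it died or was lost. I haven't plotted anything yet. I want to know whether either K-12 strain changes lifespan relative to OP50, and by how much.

Most people would start with a logrank test, but here it can miss a difference of about 15% in mean lifespan. It works best when the ratio of death rates is constant with age. At 25°C, food mainly changes mortality before about day 10 of adulthood. More worms tend to die early on OP50, while its survivors last as long or slightly longer, so late deaths dilute or cancel the early difference.

1. Before plotting, record that your primary test is the generalized Wilcoxon test for censored data. It weights each death time by pooled survival, which emphasizes early deaths.

2. Code deaths as 1 and losses as 0. For each K-12 strain, make a table called `pair` containing that strain and OP50, load R's survival package, and run:

   `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

   Correct the two p-values with `p.adjust(p, "holm")`.

3. Repeat with `rho = 0` and report this logrank result too. Logrank is better for proportional or late effects, but keep your primary test whichever p-value is smaller.

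4. Answer "by how much" with the difference in Kaplan-Meier mean lifespan and its confidence interval. Add each food's age at 75% mortality. Neither a logrank p-value nor a single hazard ratio can put a ceiling on the difference in days.

5. Calculate daily mortality as −ln(1 − deaths/number at risk), average it across trials, ideally five or more, and plot it against age on a log scale. Parallel lines indicate proportional hazards. A gap that opens early and then closes supports an early effect, which should recur in the separate trials. This check matters because the expected pattern rests on limited evidence.

If an early benefit holds up, call it reduced early mortality. It does not show that the worms age more slowly.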